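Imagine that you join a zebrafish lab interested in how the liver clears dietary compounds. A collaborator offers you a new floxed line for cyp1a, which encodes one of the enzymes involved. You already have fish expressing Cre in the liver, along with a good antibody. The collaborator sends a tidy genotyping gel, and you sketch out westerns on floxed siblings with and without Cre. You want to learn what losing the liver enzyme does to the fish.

Now, which fish in your sketch is normal? You don't know that any of them is. Every one has foreign DNA in both copies of the gene, in every cell. If that DNA interferes with expression, you are comparing two deficient groups, and the enzyme will seem less important than it is.

Mouse geneticists have an example worth remembering. In the floxed Atf4 allele MGI:4360510, the cassette breaks the splice donor after exon 1, and homozygotes lack ATF4 without ever meeting Cre. The protein evidence covers just one tissue in one colony, but you would treat that line as null until yours proved otherwise. A genotyping gel would never warn you.

So before importing your fish, ask how homozygotes compare with wild types, request DNA and tissue, and read the methods of anyone who has used them. Sequence across each insertion. Line it up with the normal gene and look at the splice sites, noncoding exons included.

Then cross heterozygotes, leaving Cre out. Are a quarter of the juveniles homozygous? Do they survive, and do they resemble known mutants?

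Here is the step that matters most. Resting fish make little Cyp1a, so induce it with beta-naphthoflavone in homozygotes and their wild-type siblings. Blot the livers, subtract background, correct for loading, and divide the homozygote value by the wild-type value. Use several fish so that you know how much wild types vary. Confirm exposure with another responsive transcript, such as ahrra, check enzyme activity downstream, and run RT-PCR over any suspicious junction.

Usually you will get about one. If the fish are also healthy and Cre removes the protein, carry on. Get something in between, and wild types belong in every experiment. Get about zero, and you own a whole-body knockout, so your liver question needs another validated allele or targeted knockdown. And if the wild types are blank too, fix your assay.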